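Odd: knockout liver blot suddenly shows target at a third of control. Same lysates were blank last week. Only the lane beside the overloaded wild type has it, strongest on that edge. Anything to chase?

Almost certainly this is spillover from the overloaded wild type. A band in just the neighbouring lane, strongest on the shared edge, from lysates that were blank last week, points to sample crossing between wells. Real residual protein would run evenly across the lane and would have shown up before.

The "third of control" is not a meaningful number either. The wild-type band may well be saturated, which makes a little stray signal look like a large fraction.

One rerun should settle it:

- Load equal protein, around 20 µg per lane or whatever worked last week, and keep the wells comfortably below full.
- Put a lane of 1x sample buffer between wild type and knockouts, and move the suspect sample to the far side.
- Rinse the wells, check that the dividers are intact, and load slowly with a fresh tip for each sample. Load the wild type last and start the run promptly.
- Use an unsaturated exposure and normalise to a total protein stain. A longer second exposure will show whether the knockouts are really blank.

If the band disappears, you are done, and the rerun is the blot to keep for quantification and figures. There is no reason to regenotype or change antibody on this evidence.

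In the unlikely event that the band follows the sample and now fills the lane evenly, suspect wild-type carryover into that tube. Try an untouched aliquot, or make fresh lysate from the frozen liver. Only a band that survives fresh lysate would justify checking the animal's genotype and deletion.

If you overloaded the wild type to show how complete the knockout is, a dilution series does that better. Run it at 100%, 30%, 10% and 3% of the knockout load, with the weakest nearest the spacer lane, and you can state a detection limit for any remaining protein.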